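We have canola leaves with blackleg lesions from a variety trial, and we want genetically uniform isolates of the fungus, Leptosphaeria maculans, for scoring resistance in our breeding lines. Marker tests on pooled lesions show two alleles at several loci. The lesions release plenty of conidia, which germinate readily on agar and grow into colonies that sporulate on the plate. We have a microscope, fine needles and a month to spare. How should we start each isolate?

Uniformity follows from having one founder, and expected yield equals attempts multiplied by the chance of establishment. In clubroot, that chance is small because a lone spore must infect a living root. There it pays to use all the spores in one washed host cell, which are usually nearly uniform, and then verify purity.

Your conidia, however, grow readily on agar. Establishment is likely, so one founder gives both uniformity and yield. Proceed with ordinary single-spore isolation: spread a dilute suspension, find well-separated germinating conidia, and move each to its own plate.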